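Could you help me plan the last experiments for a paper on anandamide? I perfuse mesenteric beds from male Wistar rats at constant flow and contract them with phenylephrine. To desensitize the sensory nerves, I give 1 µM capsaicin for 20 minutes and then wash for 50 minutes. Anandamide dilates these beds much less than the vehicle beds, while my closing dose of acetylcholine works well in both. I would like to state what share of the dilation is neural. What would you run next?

A bed can relax fully to acetylcholine while making almost no nitric oxide (NO). Capsaicin liberates calcitonin gene-related peptide (CGRP), which suppresses endothelial NO synthesis, and prostanoids fill the gap. By 50 minutes most stimulated NO may be gone, inflating your neural share. This rests on one laboratory's work, so check it first.

Set up companion beds with 10 µM indomethacin, started 15 minutes ahead and maintained, and 70 mM KCl replacing equimolar sodium. Give one minute of 100 nM acetylcholine before capsaicin or vehicle, and again after your washout. Follow with two minutes of 300 nM SNAP, an NO donor. If only acetylcholine weakens, report an endothelial effect of capsaicin.

Next, test anandamide on matched phenylephrine tone under indomethacin, with and without 100 µM nitro-L-arginine for at least 45 minutes. With both inhibitors present, subtract percentage relaxation after capsaicin from that after vehicle. A remainder supports a neural component, although the subtraction misses nerves acting in series with NO.

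Finally, challenge anandamide with 300 nM CGRP(8–37) in beds never exposed to capsaicin.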